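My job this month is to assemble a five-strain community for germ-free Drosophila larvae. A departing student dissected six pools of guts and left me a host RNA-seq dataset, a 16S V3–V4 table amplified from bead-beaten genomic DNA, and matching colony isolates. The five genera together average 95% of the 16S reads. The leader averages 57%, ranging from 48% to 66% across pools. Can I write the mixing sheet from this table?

Read shares make a risky recipe when they come from reverse-transcribed rRNA. Ribosome-rich cells then look more numerous than they are, and the resulting mixture can harm the host. This table was amplified from genomic DNA, so that cause is absent. The RNA-seq data concern the host and never enter my calculation. I can use the table as planned.

Each share is the genus's mean abundance divided by 0.95. The leader gets 0.57 ÷ 0.95 = 0.60, comfortably inside its surveyed range, so five members will do. I'll grow them separately and adjust them to the same viable density in nutrient-free buffer. Each millilitre of mixture will contain 600 microlitres of the leader, with the others filling the rest by share. Plate counts from the flies' usual food will set the total dose.

Copy number and dead cells still affect DNA, and experience with such recipes varies between labs. I'll run the ordinary check of survival and weight against natural-community and germ-free vials, then plate survivors' guts. I can start the cultures today.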